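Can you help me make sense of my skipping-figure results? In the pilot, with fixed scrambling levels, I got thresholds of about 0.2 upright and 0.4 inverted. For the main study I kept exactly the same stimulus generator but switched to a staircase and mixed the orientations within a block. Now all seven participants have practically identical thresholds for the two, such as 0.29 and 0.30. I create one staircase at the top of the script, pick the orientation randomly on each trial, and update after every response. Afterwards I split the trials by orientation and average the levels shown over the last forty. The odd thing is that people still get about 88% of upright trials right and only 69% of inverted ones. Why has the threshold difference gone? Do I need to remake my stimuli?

You don't need to remake your stimuli. The difference has gone because both orientations share one staircase. Orientation is chosen at random, so both are shown at the same levels on average, and averaging those levels has to give nearly identical thresholds. The staircase has settled between your pilot values, where overall accuracy is about 79%. Your inversion effect is still there, in the 88% versus 69%.

Create two staircases with the same rule, one per orientation. Keep the orientations mixed, but on each trial read from and update only the matching staircase. In PsychoPy, MultiStairHandler does this for you. Allow about 60 to 80 trials each and average the last six to eight reversals. Before testing anyone, simulate an observer with thresholds of 0.2 and 0.4 and check that the script recovers them.

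For the seven you've run, try fitting a psychometric function to accuracy against level for each orientation, using all trials and fixing the guess and lapse rates. The levels will cluster around 0.3, so you may need a shared slope, and the estimates will be rough. If the fits are unstable, report their accuracy difference separately or invite them back, bearing in mind the extra practice. Don't pool their current averages with the new thresholds.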